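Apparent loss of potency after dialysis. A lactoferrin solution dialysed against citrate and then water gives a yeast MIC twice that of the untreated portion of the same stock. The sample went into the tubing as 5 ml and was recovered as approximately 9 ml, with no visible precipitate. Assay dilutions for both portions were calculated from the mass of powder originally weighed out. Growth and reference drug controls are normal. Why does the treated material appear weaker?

It is almost certainly just more dilute. Going from 5 ml to 9 ml leaves the protein at about 56% of the concentration you assumed, and that 1.8-fold dilution accounts for a doubled MIC. Water uptake is expected when a bag containing citrate is moved into water. A single twofold step is also within normal MIC variation, so there is no evidence of damage.

Measure the protein in both portions and repeat them side by side at matched concentrations. Use a Bradford or BCA assay with the untreated lactoferrin as your standard, since bound iron affects absorbance at 280 nm. Concentration multiplied by recovered volume will also reveal any loss on the tubing. If the stock is now too dilute, concentrate it in a 3 kDa centrifugal filter, as larger cutoffs can lose fragments that may contribute to activity, and measure it after any sterile filtration.

If you were stripping iron and expected greater potency, check that absorbance at 465 nm has fallen relative to 280 nm. Native bovine lactoferrin is usually only 10 to 20% saturated, so even successful stripping may barely move the MIC.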